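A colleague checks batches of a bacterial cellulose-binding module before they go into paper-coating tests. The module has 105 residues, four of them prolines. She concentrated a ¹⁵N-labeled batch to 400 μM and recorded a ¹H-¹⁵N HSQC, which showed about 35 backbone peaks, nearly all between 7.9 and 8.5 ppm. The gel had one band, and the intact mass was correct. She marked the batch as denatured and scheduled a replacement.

The batch should be kept for another measurement. It ought to give 105 − 4 − 1 = 100 backbone peaks, so most are unaccounted for. When folded modules stick together, slow tumbling erases their dispersed signals, leaving flexible segments and any unfolded minority on display. Gels and intact mass normally miss such noncovalent aggregates.

She should dilute a portion to about 20 μM and record again, then add the mild detergent CHAPS stepwise to about 10 mM at unchanged pH and temperature. These starting conditions need many more scans and low contour levels. She should count total and dispersed peaks each time and adopt the mildest condition that approaches 100. Many new dispersed peaks would indicate a probably folded batch, whereas a nearly full set of sharp, clustered peaks would support her verdict. Evidence for this remedy is limited, so light scattering is a useful independent check.

CHAPS may impede binding. Any later test against a protein partner should also be run without detergent, observing the labeled partner as unlabeled module is added.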